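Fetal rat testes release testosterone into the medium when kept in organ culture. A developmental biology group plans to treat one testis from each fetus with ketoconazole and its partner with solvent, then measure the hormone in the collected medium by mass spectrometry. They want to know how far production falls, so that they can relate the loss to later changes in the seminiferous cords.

The customary choice is to stimulate every culture with hCG, but this can shrink the difference being measured.

To see why, let a control secrete an amount B, and let the inhibitor leave a fraction f. Pooling all medium sums secretion over time, giving B and fB. Percentage suppression is therefore 100 × (1 − treated/control), or 100 × (1 − f).

Now suppose hCG multiplies control output by a and treated output by b. The ratio becomes fb/a. If controls approach a ceiling while extra precursor pushes through the partial block, b exceeds a and suppression fades. This mechanism is plausible but unproven.

It follows that you should compare inhibitor and solvent without hCG, pool each explant's medium, and stimulate separate explants to verify responsiveness. This requires measurable basal secretion. Human fetal tissue meets that condition even in the second trimester, using 1 µM ketoconazole and 14-day pools.

Results differ among laboratories, and rats need their own dose and duration. First confirm measurable basal output, then determine the ratio with and without hCG.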